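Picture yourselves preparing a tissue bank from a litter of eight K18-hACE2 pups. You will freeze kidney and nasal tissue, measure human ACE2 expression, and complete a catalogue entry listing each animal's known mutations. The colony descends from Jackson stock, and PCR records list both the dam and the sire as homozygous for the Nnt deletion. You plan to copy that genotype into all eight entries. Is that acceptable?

Think about where the information comes from. People go wrong with this line when they fill in that box from the words "C57BL/6J" on a cage card. Jackson-derived K18-hACE2 animals can have the very stretch of Nnt that C57BL/6J lacks, so mice of unverified parentage need testing.

But look at our dam and sire. Each has been shown to carry two deleted copies, and every pup must therefore receive one from each. Inheritance has answered the question for us. Enter all eight as homozygous deleted, and freeze your tissue.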